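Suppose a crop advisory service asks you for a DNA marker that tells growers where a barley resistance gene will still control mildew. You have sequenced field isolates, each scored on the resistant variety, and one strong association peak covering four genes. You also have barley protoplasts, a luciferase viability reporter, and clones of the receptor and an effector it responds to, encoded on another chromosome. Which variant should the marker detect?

Before ordering primers, find out what the gene under that peak does, because a merely linked marker can fail in another population. You might pair each candidate with the receptor and wait for death. But an effector that every isolate shares produces no peak. Your peak could mark a suppressor, and that screen would miss it because nothing is dying. So your very first plate must also combine each candidate with receptor and effector.

Start by looking at the effector in isolates that infect. Is it present, intact and expressed? Then suspect suppression, and expect a marker for its presence to reassure growers falsely.

Clone candidates from both infecting and blocked isolates, keeping anything with even one protein or expression difference. Leave off signal peptides for an intracellular receptor. Show that receptor plus effector kills barley cells, which have the right signalling partners, and cut back the receptor DNA if it kills by itself.

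Now lay out the plate. Receptor alone is B. Receptor with effector is D. Each allele goes in once with receptor, and once with receptor and effector, which gives S. Repeat these without receptor to catch toxicity and reporter effects. Hold effector DNA constant and balance with neutral plasmid.

For each batch of cells, work out rescue as (S − D)/(B − D). You have a suppressor if only the infecting allele restores signal, even partially, and neither allele moves the baseline. If only the blocked allele causes receptor-dependent death, you have ordinary recognition. Don't substitute binding or phosphorylation, since unrecognised variants can show both.

Now design your marker to distinguish those alleles. Overexpression is limited evidence, so check its calls against your scored isolates, and report unfamiliar variants as untested. Restrict the advice to the barley background you checked, because this receptor's suppressor could set off a different receptor.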